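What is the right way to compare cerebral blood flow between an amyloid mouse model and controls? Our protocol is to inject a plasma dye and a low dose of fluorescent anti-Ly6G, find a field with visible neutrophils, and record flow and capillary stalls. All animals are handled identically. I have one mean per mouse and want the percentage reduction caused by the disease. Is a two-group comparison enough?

Every one of your recordings was made with antibody already bound to the neutrophils. Around 0.1 mg/kg anti-Ly6G does not deplete them, yet it can increase flow in amyloid mice, most likely by weakening adhesion to the vessel wall. A model may have several percent of its capillaries blocked, roughly ten times the control level, so it has far more to gain. Your comparison would then describe a partly rescued deficit despite identical handling.

Change the order. Record flow with plasma dye alone, score stalls as motionless shadows, and add anti-Ly6G last to identify cells.

The effect has not been seen consistently across labs, and low-dose data are sparse, so verify it. In age-matched mice of both genotypes, track the same regions from before injection through your normal session, with isotype controls, and test whether genotype changes the response.

Those data also let you adjust your existing fractional deficit d to approximately 1 − (1 − d)(1 + w)/(1 + a), where a and w are the antibody-evoked fractional rises in model and control mice. Until then, present d as a post-antibody value that is probably too low.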